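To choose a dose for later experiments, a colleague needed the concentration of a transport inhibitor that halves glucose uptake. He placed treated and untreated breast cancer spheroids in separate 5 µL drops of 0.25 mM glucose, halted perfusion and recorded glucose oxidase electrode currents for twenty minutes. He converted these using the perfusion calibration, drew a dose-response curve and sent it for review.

The dose cannot be chosen yet. These sensors respond to hydrogen peroxide, which perfusion normally removes. In a standing drop it can hold the current up while glucose falls, distorting the untreated reference and every percentage based on it.

He should repeat his conditions with an enzyme-free electrode in each drop and include drops without spheroids. If the enzyme-free signal is minor and those blanks read correctly after allowing for evaporation, his curve can stand.

Otherwise, he should record for hours, since twenty minutes is unlikely to separate glucose loss from peroxide clearance. Measure the clearance constant kP by stopping flow on peroxide alone. Scale background-subtracted current by V/V0, the fraction of volume remaining, and fit a·exp(−kP·t) + c·exp(−kt). For each dose, calculate the tissue constant kS ≈ k − S/(F·V0), where S is the calibration slope and F is Faraday's constant. Then find the dose that halves kS relative to untreated spheroids.

This model assumes first-order uptake and lacks independent validation, so he should confirm that dose by assaying collected drops.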